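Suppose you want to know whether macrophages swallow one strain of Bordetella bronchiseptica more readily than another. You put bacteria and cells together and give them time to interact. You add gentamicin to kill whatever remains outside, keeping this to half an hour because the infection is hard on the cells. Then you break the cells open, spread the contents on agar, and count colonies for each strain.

That half hour is the detail to watch. In so short a time, this species can require a milligram of gentamicin per milliliter, ten times what you would borrow from an enteric protocol. And you need complete killing, because perhaps only one bacterium in ten thousand is recovered from inside. Kill 99.9 percent, and the survivors still outnumber your signal ten to one. Washing helps, but attached bacteria stay behind, and your two strains end up looking alike.

The milligram figure rests on little evidence, so find your own. Put each strain's entire inoculum into medium without macrophages, and try a quarter, a half, one and two milligrams per milliliter for thirty minutes. Remove the drug and plate every drop. You want the smallest dose that gives empty plates time after time.

Also, leave cytotoxic strains out of the centrifuge when you infect. Forcing contact makes macrophages leak sooner, and gentamicin then kills the very bacteria you meant to count. Before lysis, check that lactate dehydrogenase release matches your uninfected wells.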